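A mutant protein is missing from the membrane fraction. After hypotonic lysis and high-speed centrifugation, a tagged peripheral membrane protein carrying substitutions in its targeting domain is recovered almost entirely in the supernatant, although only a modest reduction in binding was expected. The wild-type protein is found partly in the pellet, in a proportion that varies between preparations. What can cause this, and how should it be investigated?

The likeliest cause is dissociation during fractionation. Lysis greatly dilutes the cytosol, so a modestly weakened protein can wash off almost completely. The variable wild-type recovery suggests that it is dissociating too.

Image both proteins in intact cells first, live if the tag allows. Membrane localisation of the mutant would place the loss after lysis. Then consider these causes in order:

1. Dilution and handling release the protein. Lyse equal cell numbers in two to three pellet volumes, spin promptly at 100,000 g for 30 to 60 minutes at 4°C, and omit washes. A lysate dilution series tests this directly.
2. The target lipid is being degraded. Work on ice with EGTA and phosphatase inhibitors, particularly for phosphoinositide binders.
3. Overexpression saturates the binding sites. Compare both proteins at matched, near-endogenous levels.
4. The substitutions are more damaging than predicted. Check for full-length protein on the blot, then compare the purified domains by thermal melt and liposome titration. If the mutant is folded but cytosolic even in intact cells, test single substitutions for both lipid binding and partner co-immunoprecipitation, since the same domain may also bind a membrane protein.

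Load equal cell equivalents of every fraction, including the low-speed pellet, where membranes are easily lost. Transferrin receptor and tubulin will show whether membrane recovery and lysis vary.

If binding remains too labile, crosslink intact cells with about 1 mM DSP for 30 minutes and quench with Tris before lysis, or quantify by imaging instead.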